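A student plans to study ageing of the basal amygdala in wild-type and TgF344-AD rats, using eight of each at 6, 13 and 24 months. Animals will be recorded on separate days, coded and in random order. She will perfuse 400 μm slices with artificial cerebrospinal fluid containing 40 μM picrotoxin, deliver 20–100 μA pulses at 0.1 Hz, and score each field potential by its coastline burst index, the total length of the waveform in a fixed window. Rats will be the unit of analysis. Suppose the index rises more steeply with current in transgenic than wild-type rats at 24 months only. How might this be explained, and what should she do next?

Picture what our neurons experience. They are cut, recover, and then sit in picrotoxin, so each pulse recruits recurrent excitation with little GABA-A restraint. Ten seconds between pulses allows substantial recovery, and any lingering depression would tend to flatten the curve. Old transgenic tissue may tolerate slicing less well, but losing responsive cells would usually shrink the response too.

Could recording noise lengthen our traces? It does, but it doesn't grow with stimulus current, so it mainly raises the floor and, if anything, flattens the slope. To mimic this result, noise would have to differ substantially and consistently by genotype at 24 months alone. With coded rats in random order, that is unlikely, and we can check it from prestimulus segments.

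Our likeliest reading is therefore an age-dependent increase in basal amygdala network excitability in the transgenics. With GABA-A receptors blocked in both groups, this points towards stronger glutamatergic transmission, greater intrinsic excitability or tighter synchrony. She should confirm the genotype by age by current interaction, checking whether transgenics rise or wild types decline. Next, she should make whole-cell recordings at 24 months, comparing firing against injected current and excitatory synaptic currents, to separate intrinsic from synaptic causes.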